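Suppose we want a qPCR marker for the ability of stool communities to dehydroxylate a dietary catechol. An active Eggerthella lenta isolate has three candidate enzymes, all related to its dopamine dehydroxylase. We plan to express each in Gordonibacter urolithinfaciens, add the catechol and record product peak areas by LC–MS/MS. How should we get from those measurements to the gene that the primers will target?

Work backward from a peak. Product appears only if the candidate accepts the substrate and the cell supplies everything that enzyme needs to function. A blank trace can therefore mean either the wrong enzyme or an unsupported one.

Support must come from the host or the insert. For the E. lenta dopamine and catechin dehydroxylases, this host does not replace the accessory genes. Subunits and regulators alone are inactive, and adding the enzyme's own accessory set gives activity. The requirement is not established for other relatives, but several work when transferred with their sets, so that is the default here. Otherwise the right candidate could look just like the wrong ones, and the marker would be lost.

Next, ask whether the set can be borrowed or filtered. Catechin accessory genes do not support the dopamine enzyme, so each candidate needs its own. Filtering by annotation would discard essential dopamine genes, while filtering by induction would discard the constitutive catechin set.

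The procedure follows. Inspect each entire locus, including the ends of any tandem array, and clone its subunits, regulators and complete accessory set. Assay beside the donor and an empty-vector control, then design the primers against the candidate that forms product.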